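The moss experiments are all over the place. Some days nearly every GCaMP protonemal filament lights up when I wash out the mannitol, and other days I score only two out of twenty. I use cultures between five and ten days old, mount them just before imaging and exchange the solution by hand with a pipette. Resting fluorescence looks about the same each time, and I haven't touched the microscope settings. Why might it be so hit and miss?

My bet is the hand pipetting, since the response depends on how fast osmolarity falls. In order of likelihood:

1. Exchange speed and leftover mannitol vary. Anchor the filaments and use gravity perfusion, delivering five chamber volumes within about ten seconds.
2. Mounting triggers calcium signals that can leave cells temporarily unresponsive, even with normal resting fluorescence. Rest them for 30 to 60 minutes in a humid box, keeping time in mannitol constant.
3. Older cultures contain more caulonemata, which may respond differently. Use day seven and score one cell type.

To separate these, compare pipetting with perfusion on fresh and rested mounts from one plate, three mounts each. If responses remain patchy, check the solutions' osmolarity and calcium content, then try a larger mannitol step.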